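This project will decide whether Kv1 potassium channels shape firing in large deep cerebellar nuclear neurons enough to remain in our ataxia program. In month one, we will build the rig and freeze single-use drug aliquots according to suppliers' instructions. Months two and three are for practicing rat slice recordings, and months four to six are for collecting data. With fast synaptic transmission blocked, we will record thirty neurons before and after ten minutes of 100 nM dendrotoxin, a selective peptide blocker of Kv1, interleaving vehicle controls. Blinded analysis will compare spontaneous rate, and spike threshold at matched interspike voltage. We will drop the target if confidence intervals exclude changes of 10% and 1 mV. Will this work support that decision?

Dropping the target would rest on seeing no change, so consider what else could produce that result. Poor precision is unlikely to mislead you. With thirty paired recordings, the 95% interval extends about 0.37 standard deviations either side of the mean, so a 1.5 mV spread in threshold changes gives roughly 0.6 mV. Noisier data, or allowing for cells from the same rat, would widen the interval and simply prevent a decision.

Firing can drift during a recording, and threshold moves with the preceding voltage, but your interleaved vehicle controls and voltage matching address both. The exposure is also reasonable, since 100 nM is well above the concentration needed for sensitive Kv1 channels, and ten minutes should usually reach cells near the slice surface.

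That assumes the bath really contains 100 nM active peptide. Your aliquots are made in month one and used three to five months later. Single-use freezing avoids repeated thawing, but dissolved peptide can still oxidize, aggregate or stick to plastic, and recommended storage times are generally much shorter for solutions than for dry powder. Dendrotoxin's disulfide bonds make it fairly sturdy, so it may well survive, but further losses can occur in the perfusion tubing. If too little arrives, treated cells will look just like vehicle controls, with tight intervals around zero. Neither blinding nor more neurons would expose that. I think serious loss is less likely than not, but nothing in your design distinguishes it from the result that ends the target.

As written, then, the work would not safely support dropping Kv1. Keep the peptide dry until data collection, reconstituting small batches as needed. Then confirm each batch's activity at the end of its use, through the same tubing, on a known dendrotoxin-sensitive response, such as the low-threshold potassium current in the medial nucleus of the trapezoid body. With that block demonstrated, intervals inside your limits would justify removing dendrotoxin-sensitive Kv1 channels from the program.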